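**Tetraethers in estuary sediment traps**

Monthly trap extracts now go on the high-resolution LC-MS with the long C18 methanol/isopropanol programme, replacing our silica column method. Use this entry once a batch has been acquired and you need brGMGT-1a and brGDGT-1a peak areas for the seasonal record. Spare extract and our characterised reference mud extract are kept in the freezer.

Searching ahead of brGDGT-1a, by analogy with bridged isoprenoid lipids, misses brGMGT-1a because it elutes slightly later.

1. Find brGDGT-1a at m/z 1022.010 to anchor the timing.
2. Inspect m/z 1019.994 at 3 ppm, beginning with the next minute, because two maxima are likely about 0.4 and 0.7 minutes afterwards.
3. Require suppressed alkyl chain loss in MS/MS, since brGDGT-1b matches the mass.
4. Check the reference in both separation modes, as these offsets derive from just one method.
5. Integrate both confirmed peaks, since they are presumably isomers.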